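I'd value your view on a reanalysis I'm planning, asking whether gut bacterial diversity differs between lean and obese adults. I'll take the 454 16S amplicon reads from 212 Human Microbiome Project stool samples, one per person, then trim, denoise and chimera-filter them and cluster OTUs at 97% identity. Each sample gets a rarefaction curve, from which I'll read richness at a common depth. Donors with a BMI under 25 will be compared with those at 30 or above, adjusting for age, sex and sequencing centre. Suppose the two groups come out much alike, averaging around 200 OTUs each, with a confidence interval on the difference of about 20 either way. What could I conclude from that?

Rarefied richness counts the distinct sequence clusters encountered in a fixed number of reads. It responds to how many taxa are present and to whether they are abundant enough to be sampled. If lean and obese donors had equally rich communities, similar averages with an interval spanning zero are exactly what would appear.

One concern is that processing could hide a real difference. Residual 454 errors and chimeras add false OTUs, while 97% clustering merges close relatives. However, denoising, chimera removal and a common depth apply equally to both groups, and sequencing centre is adjusted for. To conceal a true gap of, say, 40 OTUs, artefacts would have to favour one BMI group substantially or compress differences severely. Neither is likely here. Another pipeline might move both averages well away from 200 while leaving the comparison much the same.

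A second concern is that equal richness could coexist with different evenness. That is possible, but richness at fixed depth is already partly sensitive to evenness, because dominance by a few taxa reduces the number of others sampled. A large difference in Shannon diversity would probably leave some trace here. Shannon or Simpson indices can be read from the same table, and would most likely agree.

The population sets a firmer limit. Human Microbiome Project donors were screened for health and were mostly young, with severe obesity largely excluded. This restricts generalization without undermining the comparison itself.

The reasonable conclusion is that lean and obese adults in this cohort have similar stool bacterial richness at the chosen depth, with differences larger than about 20 OTUs, or 10%, being unlikely. This is an informative negative result against a large loss of diversity in otherwise healthy obesity. It leaves room for a difference of a few percent, and does not address which taxa are present, what they do, or what happens in severe obesity with metabolic disease.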